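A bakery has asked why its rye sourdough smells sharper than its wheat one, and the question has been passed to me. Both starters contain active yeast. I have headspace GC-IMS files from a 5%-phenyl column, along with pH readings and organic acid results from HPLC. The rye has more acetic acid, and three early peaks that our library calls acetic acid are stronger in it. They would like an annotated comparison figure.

The agreement is tempting, but HPLC only tells me that the dough contains acid. In fermented milk, IMS can overlook about 700 mg/L, while ethyl acetate and diacetyl occupy three of the acid's positions. Sourdough can contain both, so accepting the library names could erase a fruity and a buttery compound from my figure.

That overlap isn't found in every lab, and a dough rich in acetic acid may give real acid peaks. I need my own evidence.

First I'll inject the three compounds one at a time, plus ethanol, whose tail can interfere. Then comes the most important vial, a rye dough with little yeast activity, brought to the starter's pH and at least its acetic acid content. If the peaks appear at comparable strength, the acid assignment gains support. If they are missing, I'll provisionally rename whichever match my ester or diacetyl standard, flag the overlap and quote HPLC for the acid.

If diacetyl and the acid coincide, I'll use a polar column or, hardware permitting, scan drift temperatures from 60 to 140 °C. Around 120 °C may work, but I'll keep the coolest clean setting to limit noise, then recheck the standards and a starter.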